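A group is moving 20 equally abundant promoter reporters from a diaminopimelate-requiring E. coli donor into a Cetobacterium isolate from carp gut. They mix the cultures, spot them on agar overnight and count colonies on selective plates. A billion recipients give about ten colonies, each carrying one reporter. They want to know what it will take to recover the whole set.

First calculate how many recipients the set demands, because repeating a small mating a few times will leave gaps. With N recipients and efficiency e, you expect T = Ne independent transfers. Each draws one of k constructs, so a given construct is missed with probability about exp(−T/k). Setting k × exp(−T/k) to 0.05 gives T = k × ln(20k) for 95% confidence of recovering all of them. Here T is 120, so N is 12 billion, plus a margin for sibling colonies.

Raising e lowers that requirement. Heat shock is the familiar choice, but in the related Fusobacterium animalis it may do nothing, whereas ethanol can roughly quadruple efficiency. That evidence is narrow and may not carry over. Split replicate recipient cultures among 12% (vol/vol) ethanol for 15 minutes, 42°C for 15 minutes and no treatment, washing before adding donor.

If a fraction s survives and efficiency per survivor rises g-fold, yield becomes Nesg. Treatment therefore helps only when sg exceeds one. Count viable cells before and after exposure, and choose by total transconjugants.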